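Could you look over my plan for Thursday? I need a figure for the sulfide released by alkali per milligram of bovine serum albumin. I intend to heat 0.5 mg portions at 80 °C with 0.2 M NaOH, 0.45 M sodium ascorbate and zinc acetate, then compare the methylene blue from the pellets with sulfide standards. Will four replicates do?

Your figure would come out far too low, however many replicates you ran. That much ascorbate strongly depresses sulfide recovery from albumin in this mixture, and the hot base requires no reducing agent to liberate it. Keep adding your zinc before the heat, which protects most of the signal. For less scatter at a comparable yield, make the alkali about 0.2 M trisodium phosphate and give the closed tubes 45 minutes at 95 °C. Wash and assay the pellets as planned. Go ahead with four replicates, all without ascorbate.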